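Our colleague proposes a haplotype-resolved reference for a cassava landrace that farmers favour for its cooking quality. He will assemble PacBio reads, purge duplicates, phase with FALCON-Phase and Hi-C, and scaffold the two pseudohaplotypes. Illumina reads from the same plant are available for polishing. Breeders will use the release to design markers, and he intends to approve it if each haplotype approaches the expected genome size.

Size alone could pass an incomplete reference, because pseudohaplotypes contain shared sequence twice and fill gaps from the primary contigs. Meanwhile, default placement discards unaligned ends, which can cost tens of megabases and remove heterozygous sequence that breeders need. How often this happens is unknown, with only one cassava assembly to go on.

Before scaffolding, he should generate unzip-style output and compare its primary-plus-haplotig length with the input, accounting separately for unplaced haplotigs. Merqury, run with the Illumina reads, will show whether completeness falls and missing heterozygous k-mers increase. If unique sequence is being trimmed away, he should modify coords2hp.py to place haplotigs at full length and measure again.

Is that edit certain to work? No. It can shrink the loss to a few megabases and nearly preserve completeness, but success in this landrace needs confirming, and rescued ends may sit in the wrong position or phase. He should check them with spanning reads before anyone designs markers there, and scaffold only a run that retains the input's unique sequence.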